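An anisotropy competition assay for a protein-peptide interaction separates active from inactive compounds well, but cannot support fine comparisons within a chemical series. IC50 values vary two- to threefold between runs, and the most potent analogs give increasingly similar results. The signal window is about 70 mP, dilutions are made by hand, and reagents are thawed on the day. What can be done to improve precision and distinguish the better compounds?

You probably have two problems: the best compounds have reached the assay's potency floor, and handling is adding variation between runs.

IC50 values bunch together when inhibitors are potent enough simply to titrate the protein. To check, halve the protein and retest a few top analogs. If their IC50 values sit near half the protein concentration and fall with it, you are at the floor. The fix is a tighter tracer, which lets you use less protein. It need not come from your own peptide: if another partner binds the same site more tightly and stays soluble with a dye, label that one and confirm that your unlabeled peptide displaces it. Use 1 to 5 nM tracer, with enough protein to bind 50 to 70%, and calculate Ki with an exact competition model, since Cheng-Prusoff fails under depletion.

For precision, tackle dilutions first. Make them in DMSO with fresh tips at each step, or use a dispenser, keeping final DMSO constant. Use single-use protein aliquots from one batch, add 0.01% Tween-20, and read at a fixed temperature once IC50 values stop changing with time. Run close analogs together in duplicate on three days, reporting geometric means relative to a reference compound on every plate.

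A 70 mP window is workable if noise stays around 3 mP, though a shorter dye linker may widen it. If the leaders still tie, move them to TR-FRET with low nanomolar protein, or to SPR, where off-rates can separate them.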